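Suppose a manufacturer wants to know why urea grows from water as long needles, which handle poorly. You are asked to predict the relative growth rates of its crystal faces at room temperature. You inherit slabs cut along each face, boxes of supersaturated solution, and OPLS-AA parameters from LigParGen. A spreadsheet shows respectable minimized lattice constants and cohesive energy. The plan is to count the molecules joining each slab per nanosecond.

A face has a growth rate only if the model can sustain the crystal behind it. With these parameters, you should expect bulk urea to collapse into a dense amorphous solid within nanoseconds. You could end up counting molecules sticking to a glass.

Why, when the file says OPLS-AA? The tabulated force field looks charges up by atom type. LigParGen works them out afresh, and for urea they are much stronger. That probably causes the collapse, although the evidence is limited to short runs on this one compound, without the charges being changed alone.

Your spreadsheet cannot reassure you. Minimization leaves out thermal motion, and disordered molecules can form enough hydrogen bonds to give a believable energy.

So begin by listing generated and tabulated charges side by side, looking for larger differences between hydrogen-bonding partners. Put the tabulated model through everything that follows.

Next comes the test that matters most. Run a periodic block, roughly five cells each way, for 10 ns or longer at 300 K and ambient pressure, with the axes scaling separately. Watch the molecules. Equivalent axes may wobble around a common average, but a lasting split in an ordered block is distortion. If order disappears, frozen molecules mean an amorphous solid and mobile ones a melt.

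Only for an ordered block should you compare the magnitude of E(crystal)/N − E(isolated molecule), from mean potential energies for N molecules, with the sublimation enthalpy. Then restart from another polymorph, and run hotter, to reveal trapping. Superheating prevents you from reading off a melting point.

Growth also depends on delivery from solution. Keeping one water model, check density, radial distribution functions and diffusion, one-sixth of the mean-square displacement slope, from dilute through supersaturated conditions. An overly dense, sluggish solution suggests overbinding and would corrupt your rates.

Tabulated OPLS-AA and GAFF-D3 are good candidates. Once one passes in both phases, rebuild your slabs and start counting.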